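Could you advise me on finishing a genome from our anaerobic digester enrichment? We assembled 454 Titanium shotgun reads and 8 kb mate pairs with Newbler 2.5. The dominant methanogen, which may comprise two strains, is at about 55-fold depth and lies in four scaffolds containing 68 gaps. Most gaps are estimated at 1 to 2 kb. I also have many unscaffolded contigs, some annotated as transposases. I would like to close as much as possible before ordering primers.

Many of those gaps probably hold repeats that are already assembled. Expect the right contigs to fit imperfectly. A transposase contig pools reads from several loci, and its end often continues into the flank of only one. It will fit that locus cleanly and disagree at the others, so a strict overlap merger can reject most of its true placements. Concatenation fails too, because Newbler contigs can share hundreds of bases.

1. Query all contigs on both strands with the gap-facing 1,000 bases of each flank. Use BLASTN with identity above 95% and E below 1e-10 as adjustable starting values, applied only to the aligned segment.

2. Accept correctly oriented hits extending into the gap even if the repeat's tip fails to align. A contig near 275-fold depth would represent about five copies. No maximum tip length is established, so inspect each case. Finding the tip beside another gap is good support.

3. Continue from each added contig until you reach the opposite flank. The same repeat may serve many gaps.

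4. Align each path and remove the disagreeing repeat tips, retaining the unique flank's bases. Do this before calling the consensus, or you will import another locus's sequence. Count overlaps once.

5. Where a direct join is also possible, test the insertion first. Target-site duplications can make a false direct join survive read mapping.

6. Check lengths against the mate-pair estimates. If a fill is one repeat short, join two copies with 50 Ns and seek correctly spaced spanning pairs, which show a tandem exists somewhere. If it is too long, seek clipped reads from a strain lacking the insertion.

7. Record similar partial-depth contigs as separate variants, without assigning them to strains.

8. Remap pairs, review joins below roughly fivefold depth, and polish repeats using uniquely anchored mates.

Save your primers for unsequenced regions, ribosomal operons and long arrays of short repeats.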